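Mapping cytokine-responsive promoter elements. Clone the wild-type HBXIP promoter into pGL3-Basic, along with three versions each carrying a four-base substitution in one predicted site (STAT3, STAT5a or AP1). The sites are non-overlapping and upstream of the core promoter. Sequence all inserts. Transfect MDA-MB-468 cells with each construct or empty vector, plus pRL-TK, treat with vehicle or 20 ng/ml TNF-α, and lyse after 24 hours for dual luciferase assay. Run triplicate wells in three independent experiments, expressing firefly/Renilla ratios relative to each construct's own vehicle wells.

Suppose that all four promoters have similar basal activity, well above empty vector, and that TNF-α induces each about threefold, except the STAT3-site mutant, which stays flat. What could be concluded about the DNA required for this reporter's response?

The sequence altered in the predicted STAT3 site is required for this reporter's response to TNF-α in MDA-MB-468 cells, whereas neither the STAT5a nor the AP1 site is individually needed, as judged by these substitutions.

Could any small change to the promoter have abolished induction? If it were that fragile, the other two four-base substitutions should also have weakened the response, yet both give the full threefold rise. The STAT3-site mutant also keeps normal basal activity, well above empty vector, so it remains a working promoter whose induction would have been easy to detect. Sequencing excludes stray mutations in the insert, and because the sites do not overlap each other or the core promoter, the loss can be assigned to that one position. Any effect of TNF-α on Renilla expression would be shared by all four constructs and cannot explain the difference.

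The experiment therefore maps a TNF-α response element to the predicted STAT3 site. Identifying the protein that acts there would be the next step.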